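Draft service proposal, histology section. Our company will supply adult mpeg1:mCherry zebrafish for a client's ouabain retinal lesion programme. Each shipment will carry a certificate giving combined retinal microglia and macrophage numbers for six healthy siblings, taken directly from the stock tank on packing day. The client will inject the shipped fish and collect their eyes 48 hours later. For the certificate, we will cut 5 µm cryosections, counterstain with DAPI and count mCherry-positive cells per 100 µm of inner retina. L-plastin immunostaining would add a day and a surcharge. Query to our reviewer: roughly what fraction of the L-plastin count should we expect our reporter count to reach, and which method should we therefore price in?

I need to be clear about which tissue this number describes. The ouabain lesion makes me think of infiltrating leukocytes, dying neurons and changing reporter expression, any of which could pull mCherry and L-plastin counts apart. But those events happen in the client's fish after injection. The certificate describes uninjured siblings straight from the stock tank, so only agreement in a healthy retina matters.

L-plastin marks leukocytes broadly, whereas mpeg1 marks mainly the macrophage lineage. In healthy inner retina, the leukocytes are overwhelmingly resident microglia, with perhaps a few macrophages near the vessels, and I expect very few neutrophils or lymphocytes. The two markers should therefore pick out nearly the same cells. Adult mpeg1 reporters can also label some B cells, but that matters in lymphoid and barrier tissues far more than here. Since the certificate combines microglia and macrophages, I do not need to distinguish them either.

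Could I lose cells because the reporter is dim? Transgenes can silence in adults, but nothing stated suggests that this stock does, and mCherry normally survives routine fixation and cryosectioning well. Thin sections will cut ramified cells into fragments, yet that affects antibody staining equally, and DAPI lets me assign signal to a nucleus. Autofluorescence is strongest in the photoreceptors and pigment epithelium, outside the region being counted.

Sparse cells will make counts per 100 µm noisy from fish to fish, but staining the same sections for another marker would not reduce that sampling noise. The extra day and surcharge would mostly buy a second label on cells already counted.

I expect the reporter count to reach roughly 90 to 100 percent of the L-plastin count, with about 95 percent as my working figure. I am fairly confident of near agreement in these healthy fish, though the exact percentage is an estimate. I will price in mCherry counting with DAPI, without L-plastin immunostaining.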